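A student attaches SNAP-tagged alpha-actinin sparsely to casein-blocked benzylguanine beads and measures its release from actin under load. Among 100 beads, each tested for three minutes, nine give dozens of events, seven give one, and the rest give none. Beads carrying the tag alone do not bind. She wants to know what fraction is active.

**Which beads should she count?**

She should require at least two separate loaded events, giving 9/100. The seven are listed separately and contribute no lifetimes.

**Why would 16% mislead, given covalent chemistry?**

Some protein probably just sticks to the casein, binds once and is torn away. That event may time the anchor's failure.

**Which control tests this explanation?**

She should process beads lacking benzylguanine identically, with the complete fusion, since the tag alone cannot bind actin. Evidence for the cutoff is limited, so she must confirm that these beads almost never bind twice.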